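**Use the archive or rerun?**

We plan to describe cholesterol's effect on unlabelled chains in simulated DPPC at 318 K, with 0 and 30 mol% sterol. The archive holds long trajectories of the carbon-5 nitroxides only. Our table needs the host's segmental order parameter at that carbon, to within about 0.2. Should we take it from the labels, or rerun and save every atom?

**Best answer:** Letting a label speak for its host can mislead when you infer speed. In this system, cholesterol can slow the nitroxide about twofold while host time hardly moves, and a cone model with fixed diffusion wrongly predicts faster host relaxation. The cause is unknown and labs' results are mixed, so anyone quoting times should check them separately.

Your table needs only order, however, and at this position and temperature probe and host agree within about 0.1. Use the archive. Take the normalised cross product of the two N–C bonds, calculate its second-rank correlation function, and report the square root of the plateau as your estimate.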